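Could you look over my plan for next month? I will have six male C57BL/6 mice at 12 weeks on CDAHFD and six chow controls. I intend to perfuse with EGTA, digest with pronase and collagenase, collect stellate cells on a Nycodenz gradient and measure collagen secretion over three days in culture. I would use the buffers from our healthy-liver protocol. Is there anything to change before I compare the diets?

A comparison run that way could mistake a response to bacteria for an effect of diet, if the cultures survived at all. Stellate cells isolated from CDAHFD mice without antibiotics are consistently contaminated, under sterile precautions that keep chow preparations clean. This is known from one facility and the source is unsettled, but with twelve weeks of feeding at stake, you should plan for it.

The main change is to add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer after the initial EGTA perfusion. For you, that means the digestion, wash and Nycodenz solutions. Leave the EGTA itself free of antibiotics, filter-sterilize the enzymes and sterilize the perfusion line.

Use the same antibiotics for all six controls. Effects of these drugs on stellate cells are not established, so treating just one group would confound your collagen measurement.

The treatment reduces contamination without guaranteeing sterility. Examine each final suspension under the microscope, check the wells on all three days, and use the supplemented buffers from your first mouse.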